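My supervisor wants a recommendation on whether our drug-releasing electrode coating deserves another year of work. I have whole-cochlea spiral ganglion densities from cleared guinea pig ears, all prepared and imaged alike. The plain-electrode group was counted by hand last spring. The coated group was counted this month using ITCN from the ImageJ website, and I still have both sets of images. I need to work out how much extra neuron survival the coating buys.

A direct comparison could make a useless coating appear to improve survival by around 60%. The ImageJ website's ITCN reportedly lacks a threshold setting, and its built-in 0.0 overcounts by about that much. I can preview the consequences by multiplying only the coated group's mean by 0.63, although that factor is too loosely established to decide a year's work. I will therefore rerun both groups in the UC Santa Barbara version at 0.1, check some identical areas blind by hand, and base my recommendation on those densities.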